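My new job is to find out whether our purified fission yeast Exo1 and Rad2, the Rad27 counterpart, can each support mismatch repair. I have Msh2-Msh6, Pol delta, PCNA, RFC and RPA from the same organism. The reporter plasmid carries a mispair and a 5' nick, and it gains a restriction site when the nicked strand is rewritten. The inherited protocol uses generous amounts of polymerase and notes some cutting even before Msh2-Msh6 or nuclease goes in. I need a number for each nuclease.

Above all, I must compare each nuclease with a reaction that contains Msh2-Msh6 and lacks only the nuclease. The cutting mentioned in the protocol probably comes from Pol delta displacing the nicked strand past the mispair. In budding yeast, Msh2-Msh6 can nearly abolish that background through its PCNA interaction, even without binding the mispair. If that happens here, subtracting the polymerase-only signal could make a working nuclease look dead.

First I will calculate R as moles of Msh2-Msh6 divided by moles of PCNA trimer, dividing any PCNA monomer figure by three. With budding yeast proteins, suppression is nearly complete around 1.3 and partial somewhat below 1. These ratios are not established for fission yeast, so I will try 0, 0.4, 0.8 and 1.3 without nuclease, going higher if needed.

Next I will run the core of Pol delta, PCNA, RFC and RPA four ways for each nuclease: alone, with Msh2-Msh6, with nuclease, and with both. If the behavior carries over, the core will give product, Msh2-Msh6 will take it almost to zero, and adding nuclease will bring it back. The final yield need not match the first, and I can leave the polymerase dose alone.

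Then I will examine mobility. A displaced flap slows the fragment carrying it and leaves the other unchanged, while mature repair gives both expected sizes. I will report total cut DNA and mature product separately. My number for each nuclease will be the gain in mature product over Msh2-Msh6 alone.

If that baseline is blank, I will add PCNA or reduce Msh2-Msh6. Returning product would support suppression over a failed reaction.

Finally, I need complete reactions with a mispair-binding mutant of Msh2-Msh6. Suppression does not certify recognition, and a flap nuclease alone may give normal fragments. Repair that is lost with the mutant is my evidence for mismatch direction.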